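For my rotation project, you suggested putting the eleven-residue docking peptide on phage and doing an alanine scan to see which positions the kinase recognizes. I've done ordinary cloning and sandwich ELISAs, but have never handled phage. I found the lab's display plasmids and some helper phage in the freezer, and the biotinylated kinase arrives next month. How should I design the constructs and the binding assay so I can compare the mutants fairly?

Use a p3 phagemid and, where possible, normalize binding to display level, so that a poorly displayed mutant isn't mistaken for a weak binder. Mostly monovalent display also keeps avidity from hiding differences.

- Build wild type as signal peptide, docking peptide, three alanines and p3, plus a version with an epitope tag before p3. The long tagged linkers in antibody phagemids can make some hydrophobic peptides stick to blocked wells, so use the tagged format only if it is equally clean at matched titers. Then make each alanine mutant (glycine for native alanines) and a peptide-free control. Check the plasmid map, since an amber stop requires a suppressor strain such as TG1.
- Rescue three colonies per construct in parallel. Infect at an OD600 of 0.5 with tenfold excess helper, then grow overnight at 30°C without glucose, selecting for both phagemid and helper. Precipitate with PEG and titer, using filter tips throughout.
- Capture kinase at about 2 µg/mL on streptavidin and block with BSA, since milk contains biotin. Add threefold phage dilutions from about 10^12 per mL for an hour, wash, and detect with HRP anti-M13.
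- Run matching no-kinase and, if tagged, anti-tag wells, with wild type on every plate. Subtract background and compare kinase binding at equal anti-tag signal, below saturation. Without a tag, match virion concentrations and confirm weak mutants as synthetic peptides.

Use this month for cloning and checking display and background, then test wild type first when the kinase arrives. Docking peptides often bind weakly, so if there is little signal, try multivalent display or a longer spacer, or compare synthetic peptides by competition in fluorescence polarization.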